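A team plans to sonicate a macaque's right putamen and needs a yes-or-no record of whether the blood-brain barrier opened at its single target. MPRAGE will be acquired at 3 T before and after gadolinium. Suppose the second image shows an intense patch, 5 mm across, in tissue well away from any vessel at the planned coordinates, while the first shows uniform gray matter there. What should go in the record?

Question 1. Which step settles the matter?

Compare the two registered images at the target. View the patch in three planes and confirm that it is new after contrast and separate from vessels. Here it is intense, absent at baseline and surrounded by tissue, so the ordinary reading of gadolinium leakage applies.

Question 2. When would MPRAGE alone leave doubt?

It would leave doubt if the target looked unchanged, or if enhancement were faint or beside a vessel. Openings in macaque deep gray matter can be hard to see on MPRAGE yet distinct on the turbo spin echo sequence T1-SPACE. That benefit differs between labs, so a team seeking subtle openings should compare the two on its own scanner.

Question 3. Does this animal need the extra scan?

It does not. The concern is overlooking an opening, and this one is already obvious. More imaging would lengthen the session without changing a yes-or-no answer. The team should record that the barrier opened, citing the MPRAGE pair.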